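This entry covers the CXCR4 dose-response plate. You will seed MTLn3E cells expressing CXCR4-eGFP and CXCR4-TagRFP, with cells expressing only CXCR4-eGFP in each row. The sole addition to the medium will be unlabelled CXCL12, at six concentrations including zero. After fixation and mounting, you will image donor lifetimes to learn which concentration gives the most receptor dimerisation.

Use standard lifetime analysis, and read a shortened lifetime as FRET. False FRET arises when a treatment such as dynasore adds fluorescence to fixed, mounted cells. These wells receive only unlabelled ligand, so no drug is present to contribute light.

1. Measure τD in each row's donor-only wells, to allow for baseline drift.
2. Measure τDA in that row's doubly labelled cells, and calculate E = 1 − τDA/τD to obtain the efficiency.
3. Plot E against dose on a fine scale, since dimerisation shortens the lifetime by only about a tenth. Choose the concentration with the greatest rise over unstimulated cells.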